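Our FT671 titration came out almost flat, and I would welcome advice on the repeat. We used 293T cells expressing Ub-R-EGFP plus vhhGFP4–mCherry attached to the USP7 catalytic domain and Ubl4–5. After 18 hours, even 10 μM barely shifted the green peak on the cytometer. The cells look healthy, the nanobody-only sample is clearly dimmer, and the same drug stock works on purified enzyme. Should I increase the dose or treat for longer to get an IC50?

Your enzyme may already be fully inhibited, so neither change is likely to help. USP7 anchored through standard vhhGFP4 keeps the reporter stable with almost no need for catalysis, and does so better than the nanobody by itself. Physical shielding is a possible explanation, though it is unproven.

Spend the next round on cloning. Find the arginine just before the nanobody's conserved framework 2 tryptophan and change it to glutamine. This mutation, R35Q, relaxes binding enough to suppress passive protection while still delivering USP7 to its substrate.

Next, test both nanobodies with active USP7, catalytically dead USP7 and no enzyme, comparing cells of similar mCherry brightness. Expect the active and dead fusions to nearly overlap with the old nanobody and separate widely with the new one. If the dead fusion remains bright, switch to E103Q alone. If the active fusion performs like untethered USP7, binding has become too weak.

Finally, make a stable pool, repeat your 18-hour titration with doses reaching below 1 nM, and fit EGFP relative to untreated cells.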